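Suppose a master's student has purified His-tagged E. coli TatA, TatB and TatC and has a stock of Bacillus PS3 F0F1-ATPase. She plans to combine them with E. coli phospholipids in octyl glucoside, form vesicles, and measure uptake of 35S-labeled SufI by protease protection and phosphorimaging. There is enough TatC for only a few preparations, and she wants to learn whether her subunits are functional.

**1. What should she add to her plan, and why?**

She should add purified MPIase, a glycolipid, to the proteoliposomes. The planned mixture is essentially inactive without it, so she would spend scarce TatC on a blank result that makes sound protein look broken. With MPIase, she can expect roughly the low transport seen in inverted membrane vesicles.

**2. How can she build working vesicles?**

She solubilizes 13 mg of E. coli phospholipids in 5% octyl glucoside and stirs with 200 mg of Bio-Beads. Next she adds 1 µM F0F1, 100 µg each of TatB and TatC, and 100 µg of TatA. Raising TatA to 1,000 µg helps only slightly. After at least three hours of mixing at 4°C, she removes the beads and pellets the vesicles.

The decisive step follows. She mixes the resuspended vesicles 4:1 with liposomes holding enough MPIase and diacylglycerol to bring each to 5% of final phospholipid. She freezes, thaws and sonicates three times, then extrudes through 0.4 µm pores. A portion fused with liposomes carrying only diacylglycerol stays inactive and serves as a negative control.

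**3. How should she measure and judge transport?**

She incubates the vesicles with labeled SufI precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C, then digests with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Parallel reactions use twin-lysine SufI, a protonophore, vesicles lacking TatABC, or detergent during digestion.

She counts all protected SufI, including the precursor, because the signal peptide can stay on after transport. If protection in the MPIase vesicles exceeds that in the negative controls and disappears with detergent, she should conclude that her subunits work.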